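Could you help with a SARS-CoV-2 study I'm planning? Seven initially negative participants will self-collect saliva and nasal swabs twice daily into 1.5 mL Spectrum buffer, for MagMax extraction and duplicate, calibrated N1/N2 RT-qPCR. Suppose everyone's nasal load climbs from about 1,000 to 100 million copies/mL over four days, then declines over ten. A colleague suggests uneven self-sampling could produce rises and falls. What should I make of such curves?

The scale of the change is the place to start. A climb from 1,000 to 100 million copies/mL is 100,000-fold, or about 17 PCR cycles. For collection alone to explain it, the early swabs would have to recover a hundred-thousandth as much material as the peak swabs from an unchanged nose.

Self-sampling certainly varies with depth, pressure and mucus content. As a rough estimate, this shifts recovery severalfold, occasionally tenfold or more, which amounts to a few cycles. Such errors mostly scatter from one collection to the next. Technique might improve with practice, but it would not plausibly improve by five orders of magnitude over about eight collections and then deteriorate over twenty more in all seven people. The fixed buffer volume and duplicate PCR wells do not correct collection differences, but those differences are far too small to create this curve.

Sampling matters more for the fine detail. A single dip, a small second peak or the exact timing of the maximum could reflect one unusually good or poor swab. Near 1,000 copies/mL, relatively few copies reach each reaction, so modest losses could also produce intermittent negatives. A human target such as RNase P would help flag poor specimens. The paired saliva offers supporting evidence, although its timing can differ for biological reasons.

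The curves should therefore be read as a real rise and clearance of nasal viral RNA, with sampling noise superimposed. The rise averages about 1.25 log10 per day, equivalent to a doubling roughly every six hours, followed by a slower decline. The colleague's concern warrants caution over isolated wiggles, but the overall trajectory stands and the study can proceed as planned.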